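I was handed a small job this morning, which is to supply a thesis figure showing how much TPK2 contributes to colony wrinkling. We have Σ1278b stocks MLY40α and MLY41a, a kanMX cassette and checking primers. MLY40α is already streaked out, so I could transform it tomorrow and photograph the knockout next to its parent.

That figure would give TPK2 too much credit. MLY40α has a RIM15 nonsense mutation, 1216G>T, that hardly shows alone but turns the weak effects of tpk2Δ or mga1Δ into substantial smoothing. A parental control cannot expose that interaction.

I will sequence RIM15 in MLY41a, which should be intact, and delete TPK2 there. Its control must also be MATa, since this lineage's MATα colonies are independently a little plainer. The supporting evidence is qualitative, so if I also make the MLY40α knockout, I will check that repairing RIM15 brings wrinkles back.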